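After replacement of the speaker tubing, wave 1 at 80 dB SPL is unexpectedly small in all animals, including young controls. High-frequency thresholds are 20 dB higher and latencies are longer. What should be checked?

Most likely the new tubing is delivering less sound, especially at high frequencies. A quieter stimulus would explain all three changes, including those in controls. Check in this order:

1. Measure the output at the ear tip with a calibrated microphone in your usual coupler, using the old drive voltages, and compare with the previous curve. Do this before recalibrating, which could hide a fault.
2. Match the original tubing's length, bore and material. Longer or narrower tubing loses more high frequencies, and each extra 10 cm adds about 0.3 ms of travel time.
3. Look for kinks, debris and poorly seated connections. An obstruction or internal gap can cut high frequencies, whereas a leak usually costs more at low frequencies.
4. If output is normal in the coupler, check the tip's fit in the ear and confirm that the ABR program uses the right calibration file and attenuation. Then check body temperature and electrodes.

Once it's corrected, recalibrate and run a young control. If the problem persists, refit the old tubing or swap speakers to see whether the driver was damaged.

Flag everything recorded since the change and repeat it where possible, because a single correction won't fix a frequency-dependent loss. Cutting a few identical spare tubes now will make the next replacement easier.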